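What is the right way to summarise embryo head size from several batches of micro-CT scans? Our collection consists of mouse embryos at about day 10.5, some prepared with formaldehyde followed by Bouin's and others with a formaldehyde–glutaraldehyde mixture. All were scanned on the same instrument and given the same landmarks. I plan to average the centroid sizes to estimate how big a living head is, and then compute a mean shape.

Correct each fixative group before you average. Expect Bouin's heads to have lost roughly a quarter of their linear size, and the glutaraldehyde heads only a few percent to just under a tenth. A blanket 10–20% allowance would be too little for the first group and too much for the second.

Use fresh size = measured size / fraction retained. Without a calibration of your own, take 0.735 for overnight 4% formaldehyde followed by 3.5 hours in Bouin's. For overnight 4% formaldehyde with glutaraldehyde, take about 0.92 for the 5% mixture after scanning, or 0.97 for the 1% mixture. These fractions are linear, so skip the cube root. Show the raw values and factors beside your rounded estimates.

Treat those divisors as provisional, since results from different labs do not all agree. You can test them by landmarking photographs of the same submerged embryos before and after processing, then dividing the processed mean by the fresh mean.

Keep the mean shapes separate by fixative. Scaling will not undo distortion from Bouin's, and heads in the 1% mixture can hold their size yet deform when scanned in air.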